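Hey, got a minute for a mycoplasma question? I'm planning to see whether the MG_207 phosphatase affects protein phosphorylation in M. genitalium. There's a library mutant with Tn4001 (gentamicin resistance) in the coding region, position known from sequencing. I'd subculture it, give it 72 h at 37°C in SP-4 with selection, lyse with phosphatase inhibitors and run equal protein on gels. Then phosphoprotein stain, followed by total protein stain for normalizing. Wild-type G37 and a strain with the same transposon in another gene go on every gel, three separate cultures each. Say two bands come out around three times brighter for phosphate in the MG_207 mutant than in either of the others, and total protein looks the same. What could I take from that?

Let's list what separates our mutant from its comparators besides MG_207. Against G37, we have the transposon, gentamicin and any resulting change in growth. The other insertion strain shares the transposon and selection, so those effects should cancel there, and it looks like wild type. Growth stage at 72 h might not cancel if our mutant is slower. But we'd need a difference big enough to triple two phosphate signals while leaving the protein pattern unchanged, which is unlikely if the cultures have similar medium colour and yield at harvest.

Next, could Tn4001 have hopped again during subculture? The control strain wouldn't cover that, because each strain has its own history, and our three cultures share a stock. Still, a second insertion would have to arise, take over much of the population and happen to alter phosphorylation. Transposition is infrequent, and gentamicin gives little advantage to a second copy in an already resistant cell. Over a few passages, that's much less likely than the known phosphatase disruption doing what we'd predict.

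The insertion could also affect neighbouring genes, since this compact genome has many shared transcripts, and an insertion elsewhere can't cancel that. We'd need a neighbour both to lose substantial expression and to influence phosphorylation. That's possible, but again it's a less direct explanation, and complementation would settle it.

So we can take it that the MG_207 mutant has about threefold more phosphate signal per unit protein in those two bands, most likely because losing the phosphatase raises their phosphorylation. That supports a role for MG_207 in controlling protein phosphorylation in the cell. The bands contain candidate substrates, though the effect could be indirect, through a kinase or a phosphorylated metabolite. We'd next identify them by mass spectrometry and see whether purified MG_207 removes their phosphate.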